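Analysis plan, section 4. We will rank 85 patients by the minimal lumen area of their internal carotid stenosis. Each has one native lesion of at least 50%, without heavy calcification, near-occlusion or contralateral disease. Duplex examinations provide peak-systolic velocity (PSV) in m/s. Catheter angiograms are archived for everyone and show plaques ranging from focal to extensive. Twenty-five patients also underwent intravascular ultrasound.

We will measure total angiographic lesion length, L, in millimetres and rank by approximate area, A = 0.31 × L/(PSV − 2.02), in mm². From about 7 mm, longer lesions show higher velocities at the same area, despite what viscous resistance suggests, so velocity alone would exaggerate their tightness. We will flag shorter lesions and discard estimates when PSV is near or below 2.02 or area exceeds the distal lumen. Because laboratories report mixed findings, we will refit PSV against L/A using intravascular areas and check that this beats velocity alone in held-out patients.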